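To learn whether cells clear an introduced protein through the proteasome, researchers inhibit that machinery with MG132 and look for a stronger band on a blot. Lengthy, heavy dosing can weaken the band instead. The protein's transcript drops, for unexplained reasons, so the test has disturbed its own input.

To follow the gene regulator Yorkie in fly wings, researchers often monitor its targets DIAP1 and bantam. Raising TOR growth signalling depresses both without detectably depressing Yorkie's transcriptional activity, possibly by provoking a death-promoting response. Both methods trust an intermediary that the experiment can change independently.

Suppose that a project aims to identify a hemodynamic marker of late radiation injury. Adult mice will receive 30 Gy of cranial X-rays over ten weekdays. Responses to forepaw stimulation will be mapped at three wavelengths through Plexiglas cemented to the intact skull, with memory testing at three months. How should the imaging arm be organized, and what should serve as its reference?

The intermediary here is an implant within the treatment field. If it changes, the maps change, whatever the vessels are doing. Although no cellular mechanism is shared with the examples above, unquantified pilot evidence indicates that this regimen can impair an implanted window's optics. The cause is unknown. Blurred responses would look weaker, and the supposed injury marker might partly measure window damage. Neither a pretreatment recording nor a windowed sham includes that damage, so keep the implant out of the course altogether.

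1. Randomize age-matched mice to radiation or sham anesthesia. Use the unirradiated cohort as the reference, with no pretreatment imaging.
2. Deliver all ten 3 Gy fractions before implanting, calling the last day 0.
3. Implant both groups once scalp and weight permit. Days 7–14 are suggested but unvalidated.
4. Allow recovery, then a week of acclimation to head fixation.
5. Image both groups around days 28, 56 and 84, logging reflectance and vessel sharpness at fixed settings.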